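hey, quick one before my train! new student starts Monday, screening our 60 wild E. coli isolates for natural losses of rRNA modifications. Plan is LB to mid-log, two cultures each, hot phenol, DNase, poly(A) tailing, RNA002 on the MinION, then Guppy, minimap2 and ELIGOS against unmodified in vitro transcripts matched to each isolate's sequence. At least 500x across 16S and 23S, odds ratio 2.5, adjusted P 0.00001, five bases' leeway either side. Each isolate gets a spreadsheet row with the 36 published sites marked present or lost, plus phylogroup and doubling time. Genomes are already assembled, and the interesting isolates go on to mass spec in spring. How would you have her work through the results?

Before she fills in that spreadsheet, I want to think through what a missing signal would mean. ELIGOS detects excess basecalling errors, which works best for isolated modifications that disturb the pore strongly. E. coli rRNA carries a chemically mixed set. Pseudouridines often give clear errors, while several base methylations, such as m5C, may barely register, though findings on which ones are missed vary from lab to lab. Those could miss an odds ratio of 2.5 even when fully modified, and 500x coverage will not enlarge a small effect. The unmodified transcripts show what absence looks like, but nothing shows that presence is detectable at each site.

The sites are also crowded. With five bases' leeway, 16S positions 966 and 967, or 1518 and 1519, cannot be separated, and neither can the 23S clusters at 745–747 and 1911–1917. One surviving modification could make its lost neighbour look present. So the table risks both invented and hidden losses, and either would misdirect the spring mass spec.

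I worry less about strain sequence differences, since the matched transcripts largely handle them, although variation among the seven operons could leave some local noise. Poly(A) tailing makes rRNA suitable for the kit, and mid-log harvests in duplicate should limit differences in maturation.

I would keep the wet workflow and make two changes. First, have her run K-12 MG1655, where the modifications are known, through the identical pipeline at comparable depth, and score only sites that it detects reproducibly with room above the threshold. Everything else gets marked not assessable, and overlapping sites get one shared entry that cannot vouch for each member. Second, she should record a signal that vanishes in both cultures as a candidate loss, and check the responsible enzyme's gene in that assembly to prioritise mass spec before relating anything to phylogroup or doubling time. I am quite sure that not all 36 sites will be individually callable, though only the reference run will tell her how many are.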